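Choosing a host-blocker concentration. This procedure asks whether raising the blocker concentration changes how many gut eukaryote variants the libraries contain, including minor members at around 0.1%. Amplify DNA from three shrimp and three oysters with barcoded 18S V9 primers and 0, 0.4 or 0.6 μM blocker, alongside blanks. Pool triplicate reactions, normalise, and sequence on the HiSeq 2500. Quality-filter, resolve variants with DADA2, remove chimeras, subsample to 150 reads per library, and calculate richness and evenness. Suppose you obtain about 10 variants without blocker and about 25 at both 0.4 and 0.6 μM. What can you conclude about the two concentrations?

I first want to know what 150 reads can reveal. A variant at 0.1% contributes an expected 0.15 reads, so its chance of appearing is only about 14%. Even one at 1% is missed about 22% of the time. If 0.6 μM recovered ten extra variants at 0.1%, I would see only one or two more, easily lost in the variation among three animals. Equal subsampling therefore discards most of the information I need, and also leaves evenness dominated by common variants.

Next I consider what the blocker does besides suppressing host amplification. At the higher concentration it might inhibit partly matching eukaryotes, or make reagent contaminants more visible. The blanks address contamination, but losing ten rare variants would be as hard to see as gaining them. Its match to shrimp and oyster may also differ, so I would examine the hosts separately.

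The rise from 10 to 25 is consistent with the blocker freeing reads previously spent on host DNA. The tie at 25, however, could arise from libraries with very different numbers of minor members.

I can conclude only that both concentrations reveal more variants than no blocker at this depth, and cannot call them equivalent or say that 0.4 μM is sufficient. I would return to the full reads, remove host sequences, and compare rarefaction curves and variant identities. About 3,000 reads gives a 95% chance of sampling a 0.1% variant once, so I would aim for 10,000 or more non-host reads per library, resequencing shallow libraries before choosing.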